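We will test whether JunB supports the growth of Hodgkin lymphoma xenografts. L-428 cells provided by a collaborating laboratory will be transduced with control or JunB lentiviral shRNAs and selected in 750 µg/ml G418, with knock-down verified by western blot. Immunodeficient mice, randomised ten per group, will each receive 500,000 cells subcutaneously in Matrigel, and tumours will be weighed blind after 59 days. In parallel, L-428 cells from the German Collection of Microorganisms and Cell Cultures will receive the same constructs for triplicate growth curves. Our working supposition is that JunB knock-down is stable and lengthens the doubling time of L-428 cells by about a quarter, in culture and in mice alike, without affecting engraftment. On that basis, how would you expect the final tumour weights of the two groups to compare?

Let's start with what a longer doubling time does. If it rises by a quarter, the knock-down cells complete 1/1.25, or 80%, as many doublings as the controls in the same period. The weight difference therefore compounds, and we need to know roughly how many doublings occur.

We inject 500,000 cells, which is roughly 0.5 to 1 mg. If control tumours reach something like 0.5 to 1 g, that is about ten net doublings, or one every six days. The knock-down tumours manage eight, leaving them two doublings behind. With eight control doublings the gap would be about threefold, and with twelve it would be about fivefold. We shouldn't insert a culture doubling time of a day or two here, because that would give an impossible mass by day 59.

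Could the two cell sources upset this? The collaborator's stock might have drifted or been misidentified, and a short tandem repeat profile is a sensible identity check. However, both mouse groups come from that same stock, so its origin cannot itself create a difference between them. To alter our prediction, it would have to respond differently to JunB loss, and our supposition already specifies the same proportional slowing in mice. Provenance therefore doesn't change the calculation.

We should also ask whether the controls could level off and let the others catch up. Large tumours do slow, and stroma or residual Matrigel adds proportionally more weight to small ones. These effects could narrow the gap, but erasing two doublings would take a plateau lasting roughly two weeks, which we have no particular reason to expect from this small inoculum.

We should therefore expect clearly lighter JunB knock-down tumours, at roughly a quarter of control weight, with a plausible range of a fifth to a third. For example, controls of 800 mg would correspond to knock-down tumours of about 200 mg.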